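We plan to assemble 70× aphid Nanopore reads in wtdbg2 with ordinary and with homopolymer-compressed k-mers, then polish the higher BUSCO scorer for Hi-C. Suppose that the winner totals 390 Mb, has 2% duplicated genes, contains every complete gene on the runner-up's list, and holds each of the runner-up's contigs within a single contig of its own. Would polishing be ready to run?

Yes would be a risky answer on a ranking alone, because two methods can fail in different places, and dropping the loser then drops whatever only it got right. These two seed types can recover different genes and break at different points, which can make a merge better than either.

For that to happen, though, the weaker draft must have something to give. In the case you describe, its complete genes are all in the winner, and none of its contigs reaches across one of the winner's breaks. It offers neither genes nor joins, so skip merging. Take the winner through three Racon rounds and three short-read Pilon rounds, purge haplotigs, and scaffold as planned.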